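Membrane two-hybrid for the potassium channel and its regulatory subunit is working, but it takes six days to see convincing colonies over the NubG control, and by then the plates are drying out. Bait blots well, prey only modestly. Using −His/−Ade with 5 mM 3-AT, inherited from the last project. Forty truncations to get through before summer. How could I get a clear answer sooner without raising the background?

Your selection is probably too stringent for this pair. Requiring both reporters with 5 mM 3-AT is a lot to ask of a modestly expressed prey, and your bait may not need it. Some relaxation often brings the readout to three or four days while the control stays clean.

One experiment should settle it. Spot tenfold dilutions from OD600 1 onto −Leu/−Trp/−His with 0, 1, 2.5 and 5 mM 3-AT, and onto −Leu/−Trp/−His/−Ade with 0 and 1 mM. Include the real pair, NubG, NubI and ideally an unrelated NubG prey from the same compartment. Photograph daily at 30°C and choose the earliest condition giving about two dilutions of separation. My bet is −His/−Ade without 3-AT.

If it remains slow, try these in order:

- Raise the prey level, since it may be limiting. Use a stronger promoter or move NubG to the other terminus, provided that end is cytosolic. N-terminal NubG often works better. Match the negative control to the new vector.
- Check the bait if NubI is also slow. A good blot doesn't guarantee correct targeting or an accessible Cub, so consider tagging the other cytosolic end.
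- Switch to a liquid β-galactosidase assay if your strain carries lacZ. Overnight cultures in −Leu/−Trp give numbers the next day, and CPRG is more sensitive than ONPG.

For the truncations, pool five to ten fresh transformants per construct, grow them in 96-well format, wash in water and spot 5 µl at three dilutions. All forty can then run in one or two batches, with the full-length pair and negative control on every plate. Truncate the prey where possible, because each new bait needs its own NubG and NubI controls. Blot any negatives before concluding that you have removed the binding site.

Pour plates at 30 to 35 ml and incubate them in a loosely closed box with a damp towel, so that weak interactors can still run to day six.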